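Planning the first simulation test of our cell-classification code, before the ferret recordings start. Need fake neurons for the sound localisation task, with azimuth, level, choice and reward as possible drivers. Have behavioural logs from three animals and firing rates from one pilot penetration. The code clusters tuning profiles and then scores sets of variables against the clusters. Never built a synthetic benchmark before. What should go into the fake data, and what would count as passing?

Build the fake neurons on your real behavioural logs, which preserves the awkward correlations between azimuth, choice and reward. Draw baseline rates from the pilot, apply tuning, and generate negative binomial counts. One penetration is a thin sample, so also halve and double the rates, and try modulation of 10, 25, 50 and 100%. Use mostly broad, contralateral azimuth tuning, and both monotonic and peaked level tuning, jittered between sessions.

At your expected neuron and trial counts, simulate each of these about 200 times, fixing the pass marks beforehand:

- Distinct classes, with 30 to 50% untuned cells, should yield the right variable set in at least 80% of runs at realistic modulation, with an adjusted Rand index above about 0.8 for tuned cells. Plant one to four variables, and score how many are selected separately from which fit best at the true size. Correlation and jitter may merge clusters, so the top score can favour too few. If only the count fails, set it by per-neuron regression and retest.
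- Continuous mixed selectivity, and untuned cells with slow drift, should each produce claims of classes in no more than about 5% of runs.
- Azimuth-only and choice-only populations should rarely be confused.
- Cells driven by a variable you withhold should be flagged as poorly fitted.

Run a nearly noiseless case first, where any failure points to a bug or inseparable variables. Watch the continuum test most closely, because clustering always returns something, and you may need to add a covariance-matched null. If azimuth and choice get confused, add harder trials to get more errors while you can still change the task.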